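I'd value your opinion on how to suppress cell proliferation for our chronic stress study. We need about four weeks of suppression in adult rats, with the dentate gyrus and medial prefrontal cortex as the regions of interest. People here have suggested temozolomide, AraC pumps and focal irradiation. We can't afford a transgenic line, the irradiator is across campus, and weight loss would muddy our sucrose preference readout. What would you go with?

I'd go with temozolomide, provided a short pilot finds a dose that spares body weight. It reaches both regions without surgery or transport. A common starting regimen is 25 mg/kg intraperitoneally on three consecutive days each week for four weeks. Prepare it fresh, since it degrades at neutral pH, match any DMSO in the vehicle, and handle it as a cytotoxic.

Expect partial suppression, better established in the dentate gyrus than in prefrontal cortex, where the dividing cells are mostly oligodendrocyte progenitors. Pilot vehicle, 12.5 and 25 mg/kg in about four rats each for at least two cycles, including stress if possible. Track weight, food intake, blood counts and sucrose preference. Give BrdU just before the next cycle would be due, so you see any rebound, and count both regions, using PDGFRa or Olig2 in cortex.

For the main study, cross stress with drug to give four groups. Nausea can cause taste aversion even without weight loss, so establish sucrose preference before dosing and test on the last drug-free day of each cycle, never just before or after an injection. Report preference along with total fluid intake. A fall in the unstressed drug group would warn you that the readout is compromised.

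Focal irradiation is my fallback, and the better choice if temozolomide causes sickness or the dentate gyrus becomes your priority. Around 10 Gy, often split over two sessions with the body shielded, gives lasting suppression of neurogenesis. The trips across campus can be finished weeks before stress begins, with shams transported and anesthetized identically. Allow at least four weeks for inflammation to subside. Prefrontal cortex needs its own field, and its progenitors may repopulate, so verify suppression at the endpoint.

I'd skip ventricular AraC because it acts mainly on progenitors near the ventricles, may miss prefrontal cortex even over four weeks, and adds a month of cannula maintenance. Its exact reach is uncertain, so if you do try it, inject BrdU intraperitoneally and compare counts with vehicle in both targets and a periventricular positive control. Local AraC infusion, validated the same way in the target, becomes useful later, if you need to attribute an effect specifically to prefrontal cortex.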